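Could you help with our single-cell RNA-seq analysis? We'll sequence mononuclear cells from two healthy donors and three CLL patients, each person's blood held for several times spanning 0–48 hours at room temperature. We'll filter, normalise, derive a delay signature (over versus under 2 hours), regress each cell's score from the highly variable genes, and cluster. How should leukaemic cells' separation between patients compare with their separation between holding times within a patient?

The comparison depends on what differs besides delay. Each patient's leukaemia is an independent clone, with its own genetic lesions, immunoglobulin genes and expression programme. Holding times within a patient share that clone and differ mainly through stress responses and RNA decay.

Could regression erase the patient differences too? It removes only variation linearly associated with one score, so that score would have to track most of what distinguishes the clones. Because every person contributes samples across the time course, identity largely cancels when you derive the signature. Baseline stress may differ between patients, so you could lose a little biology, but hardly their many independent expression differences or the main lineage markers.

The delay effect may not cancel completely, though. A signature split at 2 hours and shared across cell types can miss late or CLL-specific changes. That could leave the 24–48 hour cells displaced, but is unlikely to rival clonal identity.

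You should therefore see much greater separation between patients than between holding times. Expect three distinct leukaemic groups, with time points largely intermingled within each after correction and perhaps a residual shift at the longest delays. Normal cells should group mainly by cell type.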